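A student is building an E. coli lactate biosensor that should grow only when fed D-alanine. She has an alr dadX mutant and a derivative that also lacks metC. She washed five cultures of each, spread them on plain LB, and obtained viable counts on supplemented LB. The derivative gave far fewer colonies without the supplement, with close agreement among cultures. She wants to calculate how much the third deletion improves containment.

A colony requires both escape and survival, so observed frequency equals f × s, where f is escape frequency and s is the fraction of escapees forming colonies. Her strain ratio is therefore (f₁/f₂) × (s₁/s₂). Weak-walled escapees probably burst on LB, so unequal survival can mimic improved containment, however consistent the replicates.

To raise s, she should also plate both strains on brain-heart infusion agar containing 100 g/L sucrose and 5 mM magnesium sulfate. She should calculate confirmed escapees per viable cell on each medium and quote each strain's higher frequency. The improvement may vanish.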